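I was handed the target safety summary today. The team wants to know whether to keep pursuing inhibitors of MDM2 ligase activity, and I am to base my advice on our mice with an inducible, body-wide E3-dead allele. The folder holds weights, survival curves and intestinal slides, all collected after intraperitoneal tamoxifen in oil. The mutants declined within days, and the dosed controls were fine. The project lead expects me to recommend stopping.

I can't call this target toxicity yet. With p53 accumulating, the abdominal injection itself may injure the gut, and controls with normal MDM2 would never show it. I'll request a small approved repeat using identical doses subcutaneously, with daily weights and gut sections at days 5 and 10. Allele-specific PCR and p53 staining must show comparable induction. If those mutants stay well, our curves overstated the hazard, although I'll still want lipase, ALT and AST. The precedent is slim, so my recommendation waits for that repeat.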